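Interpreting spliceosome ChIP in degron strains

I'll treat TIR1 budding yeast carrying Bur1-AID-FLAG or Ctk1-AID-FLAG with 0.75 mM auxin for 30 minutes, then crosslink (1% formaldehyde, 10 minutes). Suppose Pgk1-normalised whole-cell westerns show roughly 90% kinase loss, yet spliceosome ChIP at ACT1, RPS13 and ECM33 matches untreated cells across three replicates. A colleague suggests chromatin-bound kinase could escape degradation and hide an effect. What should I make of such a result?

I first ask what escape would require. The surviving tenth would have to maintain nearly normal kinase activity at all three genes. Bur1 and Ctk1 associate transiently with elongation complexes, and the nucleus is rich in proteasomes, so over 30 minutes bound molecules should exchange into the degradable pool. A protected reservoir seems unlikely. Denaturing whole-cell extraction also includes chromatin proteins, and Pgk1 should barely change in that time.

What else could the handling do? Auxin is a weak acid that can dampen TORC1 signalling, and its solvent can mildly stress cells, but these would tend to create differences, especially at RPS13. Cancelling a real effect at three genes is implausible. Formaldehyde can mask epitopes, but it arrives after depletion and treats both samples alike. The AID-FLAG tag and TIR1 could lower starting abundance, yet I would still be seeing a further tenfold drop without consequence.

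Assuming clear ChIP enrichment over background, I would take the result at face value: spliceosome recruitment at these genes is insensitive to acute loss of about 90% of either kinase. That leaves room for redundancy or a need for very little kinase, and it doesn't measure splicing catalysis. FLAG ChIP on the same chromatin would answer the colleague directly, and I expect that signal to fall.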